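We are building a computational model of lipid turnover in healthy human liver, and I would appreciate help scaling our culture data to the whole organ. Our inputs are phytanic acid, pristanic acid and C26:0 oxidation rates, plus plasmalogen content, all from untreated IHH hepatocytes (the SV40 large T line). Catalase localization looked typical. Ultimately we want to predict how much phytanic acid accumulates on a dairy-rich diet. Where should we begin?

Replace two inputs before scaling, or you will probably overpredict accumulation. IHH is missing PEX7, so enzymes needing PTS2 import stay cytosolic, and α-oxidation and plasmalogens fall far below normal. Good β-oxidation and PTS1-mediated catalase import conceal this.

Remeasure α-oxidation in HepG2, in pmol per hour per mg protein. Use control skin fibroblasts as your plasmalogen reference, noting their non-liver origin. Accept HepG2 plasmalogens only after direct comparison, since they can be very low.

Because the evidence involves one stock, check yours for diffuse thiolase staining beside punctate catalase.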